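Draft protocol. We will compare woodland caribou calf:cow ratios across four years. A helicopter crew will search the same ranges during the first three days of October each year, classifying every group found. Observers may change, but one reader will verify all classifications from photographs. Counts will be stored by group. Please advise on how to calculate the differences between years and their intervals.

Comments. Staff turnover might seem to threaten consistent classification, but the single reader covers that. Counting only the groups found raises another question, because a sample that favours different animals on different occasions can create a trend. Caribou ratios can drift upward through autumn while calves are being lost, possibly because mothers are late to gather. A delayed survey is thus not necessarily conservative, and needs an estimated date effect with its uncertainty.

That bias requires a difference in dates, and yours match. Grouping can still vary between years, as in any such survey, but a date adjustment would have nothing to remove. Use the ordinary analysis.

1. Calculate each year's calves per 100 cows from the summed counts.
2. Resample whole groups within each year to obtain 95% intervals for the differences.
3. Report those differences and intervals without date adjustment.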